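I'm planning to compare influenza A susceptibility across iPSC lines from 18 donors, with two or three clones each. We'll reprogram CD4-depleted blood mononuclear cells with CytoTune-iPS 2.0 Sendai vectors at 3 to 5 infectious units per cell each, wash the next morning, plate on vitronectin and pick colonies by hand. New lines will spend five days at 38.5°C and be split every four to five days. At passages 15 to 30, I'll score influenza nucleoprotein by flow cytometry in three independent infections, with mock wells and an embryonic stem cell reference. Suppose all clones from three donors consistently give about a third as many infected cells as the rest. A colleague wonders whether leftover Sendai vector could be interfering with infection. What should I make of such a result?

Let's start with what the flow signal needs: influenza must enter a cell and make nucleoprotein. Leftover Sendai could reduce that by triggering antiviral defences or competing for cellular resources. It shouldn't add signal, since its nucleoprotein is antigenically distinct.

How much vector would we need? To remove two thirds of the infected cells, it would have to persist in most of the culture, or protect neighbours through interferon, which pluripotent cells produce and respond to poorly. These vectors cannot spread, are diluted as cells divide, and include temperature-sensitive mutations that the 38.5°C step exploits. Most clones are clear by about passage 10, so widespread carriage at passages 15 to 30 is unlikely.

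Now suppose donors didn't really differ and vector were responsible. We would expect scattered resistant clones, disagreement between sister clones, and resistance fading with passage. Consistent resistance in every independently picked clone from three donors fits that poorly.

We should therefore read this as a real, donor-associated reduction in susceptibility in these iPSCs, plausibly genetic, although the assay doesn't identify the cause. Sendai RT-qPCR on the assayed passages would cheaply answer your colleague, and we should expect it to be negative.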